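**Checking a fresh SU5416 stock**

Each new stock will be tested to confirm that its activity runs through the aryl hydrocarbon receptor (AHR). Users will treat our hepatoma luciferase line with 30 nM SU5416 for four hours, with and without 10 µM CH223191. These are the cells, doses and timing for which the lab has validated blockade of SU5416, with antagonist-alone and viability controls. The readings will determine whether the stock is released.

1. Match your conditions to the validation record. At 100 nM, SU5416 can escape CH223191 and look AHR-independent. Labs differ on this, so untested conditions need their own blockade check, with a comparison of AHR-deficient and restored cells if inhibition is weak. Our conditions are already validated, so proceed normally.
2. Keep the dose and four-hour reading unchanged, because the validation applies to them.
3. Include vehicle, antagonist-alone and viability wells to separate blockade from background or toxicity.
4. Release the stock if it gives the usual induction and CH223191 blocks it in healthy cells.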